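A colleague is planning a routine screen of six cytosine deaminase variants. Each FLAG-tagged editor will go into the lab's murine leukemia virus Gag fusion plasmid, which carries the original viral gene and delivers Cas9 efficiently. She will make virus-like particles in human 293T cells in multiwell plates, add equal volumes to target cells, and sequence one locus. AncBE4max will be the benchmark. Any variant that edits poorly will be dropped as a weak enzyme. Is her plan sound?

The plan can identify a useful preparation, but it cannot show that an enzyme is weak. In human producers, native Gag coding can limit the supply of a fused base editor. Equal volumes need not contain equal editor, and efficient Cas9 delivery does not establish the content of any other cargo. I would revise it as follows.

1. Since she is cloning anyway, she should pair each native fusion with one whose Gag is human-codon-optimized. The Gag-Pol helper stays the same throughout. For MMLVgag-3xNES-AncBE4max made in Gesicle 293T cells, this roughly doubles editor content and raises editing in culture. Other variants or producer lines may not benefit, which is why she needs the native controls.

2. She should make working Cas9 particles in parallel and blot all preparations for FLAG and p30. ELISAs for the same two targets are convenient for quantifying a plate of samples.

3. Wherever p30 is low, she should fix production before scoring the variant. Wherever editor per p30 is low, the recoded partner is the first thing to try.

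4. She should compare independent preparations at several loci, using doses below saturation. Matching by p30 will let her distinguish better particles from more particles.

5. A variant that edits poorly despite content similar to the Cas9 reference should be tested with its guide by plasmid or mRNA delivery. Good editing there points to cargo release, guide loading, or a need for more editor or longer exposure. Poor editing with confirmed expression points to the guide, deaminase or repair.

6. She should check that the targets suit each variant's window and sequence preference. Recoding leaves the protein unchanged, so a mismatch needs another guide or enzyme.

She should run the screen with these additions and discard no variant until its editor content is known.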